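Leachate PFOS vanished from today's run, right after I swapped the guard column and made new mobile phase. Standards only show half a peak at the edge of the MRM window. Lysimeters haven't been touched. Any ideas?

PFOS has almost certainly shifted out of its MRM window. Inject a standard and a leachate with the transitions monitored throughout the run, then check these in order:

- The mobile phase may differ. Remake it, checking solvent, ammonium acetate concentration and pH, and purge the lines.
- The guard may be unequilibrated, the wrong phase or badly seated. Check the part and fittings, then flush with 10 to 20 column volumes.
- Trapped air or a leak may be delaying elution. Look for low or unsteady pressure, then prime or reseat.

Refitting the old guard quickly separates guard from solvent effects. If retention is stable and peaks look good, simply recentre the window, leaving room for the earlier branched isomers. Check the other analytes' windows and reinject today's batch with fresh calibration.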